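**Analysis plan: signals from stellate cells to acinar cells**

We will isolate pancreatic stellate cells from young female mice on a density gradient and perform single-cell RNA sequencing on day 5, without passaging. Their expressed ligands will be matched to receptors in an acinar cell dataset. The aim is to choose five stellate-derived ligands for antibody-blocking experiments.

**Cell identity.** The shortlist depends chiefly on which cells count as senders. Cultures of this kind contain mesothelial cells as well as fibroblasts, so pooling them would credit mesothelial ligands to stellate cells. Removing epithelial cells and leukocytes leaves the problem intact, because mesothelium generally lacks EPCAM and CD45. Fabp4, Pdpn and Pdgfra transcripts occur in both populations.

We will therefore label clusters before scoring any interaction, using Msln and Upk1b for mesothelium and Sca1 (Ly6a) and Dpt for fibroblasts.

**Composition.** On the sequencing day, we will fix companion chamber slides and stain for GPM6A and SCA1, with a mesothelial positive control. Mesothelial (GPM6A) and fibroblast (SCA1) counts will each be divided by total nuclei and reported beside the cluster proportions.

**Follow-up material.** For blocking experiments, fresh isolates will be sorted for retinoid-positive, F4/80-negative, SCA1-positive cells to select against mesothelium. Sorting may activate the cells, so control cultures will also be sorted.

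**Selection rule.** We will score each population separately and advance the five highest-ranked ligands from the Sca1- and Dpt-expressing clusters.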